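A microbiologist would naturally assume that rising counts mean usable cells. Yet Haemophilus influenzae from a low-heme starter can grow normally at first in depleted medium, only for its RNA to be too erratic to quantify by the time counts peak, probably because its reserves are running out.

Yeast at nominal steady state can mislead too. A longer hold in slow continuous culture can lower its later survival near zero growth, for unknown reasons. Both cultures pass inspection while burdened by their past.

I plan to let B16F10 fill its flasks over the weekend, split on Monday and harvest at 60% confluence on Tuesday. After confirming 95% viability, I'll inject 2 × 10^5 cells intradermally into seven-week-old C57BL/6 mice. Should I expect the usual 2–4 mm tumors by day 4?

My checks also describe only the last moment. The weekend is my starter culture or long hold, and Tuesday's viability is my reassuring count. Confluent B16F10 forms tumors less well, probably through differentiation. Whether a day's recovery reverses that is unknown, so I suspect smaller or missing tumors.

I'll seed lightly enough to stay below 80% confluence at every passage, weekends included. Unlike those microbes, this line offers a warning in its color. Gray-to-white pellets are the good ones, and black indicates overgrown, dendritic cells. If any spin gives black, I'll thaw a new vial whatever the viability, and passage three to five times before injecting.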